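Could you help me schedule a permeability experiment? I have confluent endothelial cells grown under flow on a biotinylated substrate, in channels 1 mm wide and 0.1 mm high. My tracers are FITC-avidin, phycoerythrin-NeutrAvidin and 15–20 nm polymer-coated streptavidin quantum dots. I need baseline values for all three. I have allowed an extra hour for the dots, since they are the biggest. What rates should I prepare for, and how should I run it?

Prepare for the dots to give the highest value. Size orders tracers only when they share a pathway. Your proteins must squeeze through junctions, but these dots appear to cross the cell bodies, which offer far more surface. Their apparent permeability could be around 10⁻⁵ cm/s, about four times that of avidin and over ten times that of the large protein. You are unlikely to need the extra hour.

1. Start without cells. Verify that each tracer's brightness is linear with concentration and that the substrate has binding capacity well beyond what you will deliver.
2. Introduce about 0.1 µM tracer in 1% albumin over the monolayer, and measure the luminal intensity, I₀.
3. At two-minute intervals, flush briefly, image the captured signal, I, and restore the tracer. Continue for about twenty minutes.
4. Take the slope of I against time in seconds, and compute P = (dI/dt)(V/A)/I₀. Make sure I and I₀ represent amounts in the same stretch of channel. With width a and height b, V/A = ab/[2(a+b)], which is about 0.0045 cm for your device.
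5. End with 10 nM platelet-activating factor to make the protein leak sites visible, then overlay all deposits on cell outlines and nuclei. Look for avidin along junctions, the large protein at three-cell corners, and dots across cell bodies with dark nuclei. This step decides which rates you can compare by size.
6. Repeat the dot run without biotin, or remove the cells afterward. Truly captured signal should depend on biotin and survive cell removal. Until then, label the dot permeability apparent, because dots retained in thin cytoplasm give a similar image.

Draw conclusions about junctions from the two proteins alone. My estimates rest on limited evidence from one cell type and dot formulation, without fluid flow across the wall, so let your own overlays settle the routes.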